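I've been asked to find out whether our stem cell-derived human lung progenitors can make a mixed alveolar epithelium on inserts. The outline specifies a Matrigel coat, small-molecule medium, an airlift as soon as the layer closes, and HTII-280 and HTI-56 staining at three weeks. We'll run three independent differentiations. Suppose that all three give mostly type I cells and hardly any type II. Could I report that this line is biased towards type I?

What bothers me is that the behaviour of the fastest cells decides when everything moves on. If a slower population builds best in the starting conditions, changing them early will make it scarce, and repeating the schedule will only reproduce the scarcity.

Primary fetal alveolar cultures work this way. Their type I-like sheet forms first, and type II cells gather on it afterwards, possibly treating it as a niche. If our progenitors do likewise, I would be blaming the line for a ratio that the lift date helped to set. That is only a suspicion, since the fetal timing may not carry over to stem cell-derived cultures.

In fetal cells, the remedy is 7–14 days submerged, where type II cells accumulate better, followed by 7–14 days in air to mature them. I'll test that order before reporting any bias. I'll stain submerged inserts on days 3, 7, 14 and 21, recording HTII-280+ cells per area and per total nuclei. I'll lift another set when the count levels off, and compare it with early-lifted and never-lifted inserts of the same age. If timing is responsible, the late-lifted set should hold more type II cells than the early one, and I'll adopt that schedule.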